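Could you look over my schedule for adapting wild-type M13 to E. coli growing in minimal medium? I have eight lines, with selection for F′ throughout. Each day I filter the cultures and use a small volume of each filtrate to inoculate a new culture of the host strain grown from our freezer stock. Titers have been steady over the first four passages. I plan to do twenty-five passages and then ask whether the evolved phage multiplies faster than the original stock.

Your schedule is suitable as it stands. M13 tends to disappear when infected cells are diluted day after day and the phage depends largely on being inherited by their daughters. In that design, adding about 1% uninfected ancestor per transfer can keep it going. You carry over only filtrate, and every passage begins with entirely new susceptible hosts. Your phage never depends on long-term inheritance, so an extra supplement would contribute nothing.

Continue with a consistent host density, incubation time and transfer volume. Keep titering the filtrates so that you know how many particles found each passage, and archive samples regularly. Carry a phage-free culture through the same handling to reveal cross-contamination.

After passage twenty-five, titer the evolved and original stocks together. Infect matched ancestral cultures with equal, low numbers of plaque-forming units, and titer again after a fixed interval. Calculate the multiplication rate as ln(final titer/initial titer) divided by elapsed time. Repeat on separate days, and use the eight lines as your independent replicates when comparing with the original phage.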